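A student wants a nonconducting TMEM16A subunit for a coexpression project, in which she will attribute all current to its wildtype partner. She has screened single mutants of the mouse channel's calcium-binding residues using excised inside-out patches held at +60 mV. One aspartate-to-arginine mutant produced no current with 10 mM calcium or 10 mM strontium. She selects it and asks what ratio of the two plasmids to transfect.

**Question 1. Has she shown that the chosen subunit cannot conduct?**

She has shown only that two similar ions fail to activate it. Both are hard ions that favour oxygen ligands, so one substitution can cripple both responses. Their micromolar potency on wildtype is no guide to their performance on this mutant. A positive control should be whichever activator best withstands the mutation. Here that is cadmium, which has softer coordination chemistry. Although wildtype needs about 1,000 times more cadmium than calcium, millimolar cadmium can open mutants that are silent in the other two ions. An engineered cysteine is unnecessary.

**Question 2. What should she do before choosing a plasmid ratio?**

She should dissolve CdCl₂ to 10 mM in 140 mM NaCl with 10 mM HEPES, pH 7.2. The solution must contain no EGTA or other chelator, which would bind the metal. At +60 mV, she should test wildtype and the mutant separately from 10 µM to 10 mM. Stopping at 100 µM would barely activate even normal channels.

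She then fits I = Imax/[1 + (EC50/c)^h], where c is the cadmium concentration and h is the Hill coefficient. If the current is still climbing at the top dose, the EC50 is a lower limit. In subsequent recordings, the calcium series comes first and cadmium comes last. Any cadmium current should disappear on washing and be missing from untransfected membranes.

**Question 3. How would the outcome change her project?**

A cadmium response means that the mutant reaches the membrane and has a working pore, but is poorly activated by calcium. She could not call it nonconducting, and should choose another construct if her design requires a dead pore. The response would not demonstrate an intact calcium site or give a maximal current, since 10 mM may not saturate. No response would be inconclusive, because rundown or missing protein would look the same.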